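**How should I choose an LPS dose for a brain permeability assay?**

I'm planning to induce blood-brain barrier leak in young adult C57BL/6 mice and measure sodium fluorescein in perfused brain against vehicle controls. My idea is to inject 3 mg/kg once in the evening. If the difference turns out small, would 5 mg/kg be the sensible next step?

**Best answer:** That increase can take you from weak leak to dead mice, with no useful dose between. Injecting 2 mg/kg intraperitoneally on two consecutive evenings produces leak, and limited evidence suggests deaths are rare.

Results vary between labs, so run a small pilot under approved humane endpoints. Compare that schedule with your single 3 mg/kg injection, dosing an hour after lights-off with vehicle controls for each. Record survival and fluorescein uptake 24 hours after the last injection. Keep one injection if it gives clear, survivable leak. If only the pair does, adopt the pair.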